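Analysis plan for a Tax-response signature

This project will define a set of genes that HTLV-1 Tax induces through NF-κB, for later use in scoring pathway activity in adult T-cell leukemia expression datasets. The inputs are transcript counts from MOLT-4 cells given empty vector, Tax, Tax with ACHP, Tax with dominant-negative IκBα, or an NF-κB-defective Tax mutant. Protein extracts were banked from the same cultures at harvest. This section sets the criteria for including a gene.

Admit a gene only if blockade lowers its induction beyond what is seen in uninhibited cells containing the same amount of Tax protein. Overlap among the three perturbations is insufficient. Each can shorten the life of Tax in T cells, where its stability relies on NF-κB, even when its promoter is independent of that pathway and its transcript hardly moves. An overlap signature could therefore include targets of other pathways and mislabel the leukemia samples.

Tax will first be quantified in every banked extract by immunoblotting within the linear range. This check is essential because the effect has not been seen consistently across laboratories. If levels are equal, the conditions can be compared directly.

Tax transcripts will be measured in parallel. Disproportionate protein loss will be treated as likely post-transcriptional, with a cycloheximide chase to examine stability.

Where Tax is reduced, the perturbations will be repeated beside a descending series of wild-type plasmid without inhibitor, with total DNA fixed. Each gene's fold change over empty vector will be plotted against measured Tax. Expression will not be divided by Tax abundance, since that assumes proportionality.

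For each gene and perturbation, retained induction will be calculated as (observed fold change − 1) / (fold change expected at that Tax level − 1). Genes well below one will qualify. Genes near one will be withheld because Tax loss could explain their behavior. Those with expected induction near baseline will be marked indeterminate.

Qualifying genes will be cross-checked shortly after inhibitor addition for a decline in nascent RNA that precedes any decline in Tax.

Pending this work, reductions will be attributed to diminished signaling, diminished Tax, or both. The report will note that this procedure is unvalidated and that findings in transfected lines may not transfer to naturally infected cells.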